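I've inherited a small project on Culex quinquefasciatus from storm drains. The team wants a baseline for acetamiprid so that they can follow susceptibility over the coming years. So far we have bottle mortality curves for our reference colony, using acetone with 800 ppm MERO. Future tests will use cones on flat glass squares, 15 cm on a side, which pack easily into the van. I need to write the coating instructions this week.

It's tempting to assume that glass is glass and scale by area. But acetamiprid is a neonicotinoid applied with MERO, and such compounds can be ten to a couple of hundred times weaker on tiles. Making the tile from glass doesn't remove the gap, whose cause is unknown. I could end up recording poor delivery as resistance.

My first decision is the adjuvant. The related clothianidin responds far more strongly to MERO on tiles than in bottles, so I'll try 2000 ppm and check that Culex survives it alone. Next I'll spread 1.125 ml per square, starting at 10 mg/ml and diluting fivefold seven times. That spans 500 to about 0.006 mg/m². Reference mosquitoes will get 30 minutes of contact after an hour's drying, with deaths counted at 24 hours.

Once intermediate doses and fresh batches confirm the curve and its plateau, twice the LC99.9 becomes my provisional screening dose, with conditions frozen. I'm extrapolating from sparse evidence on other compounds in Anopheles, so bottles and reference mosquitoes will accompany each field round.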